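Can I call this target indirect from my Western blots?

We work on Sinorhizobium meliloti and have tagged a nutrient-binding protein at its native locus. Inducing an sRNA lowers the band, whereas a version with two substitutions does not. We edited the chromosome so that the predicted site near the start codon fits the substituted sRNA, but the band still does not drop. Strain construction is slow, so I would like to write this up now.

For now, you can only call it inconclusive. Your substitutions disrupt every duplex made by that part of the sRNA, while your chromosomal edit restores just one. If repression needs two, a real target gives exactly this blot. How often that happens is unknown, and the evidence for it is thin, but checking your sequence is quick.

Compare the 10–15 bases surrounding the substitutions with the whole untranslated leader and first part of the coding sequence. Hide the known hit, permit wobble pairing and retain modest matches.

Should a second site emerge, build two more strains, one compensated there alone and one compensated at both. Leave translation signals and local structure intact. Blot all four backgrounds with empty vector and each sRNA, staying within the linear range. After correcting for loading, divide the empty-vector signal by the sRNA signal within each background.

If specificity reverses only in the doubly edited strain, both sites contribute. Follow up with gel shifts of both sRNAs on that strain's leader. Claiming that two sRNA molecules bind simultaneously would also require measuring stoichiometry.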